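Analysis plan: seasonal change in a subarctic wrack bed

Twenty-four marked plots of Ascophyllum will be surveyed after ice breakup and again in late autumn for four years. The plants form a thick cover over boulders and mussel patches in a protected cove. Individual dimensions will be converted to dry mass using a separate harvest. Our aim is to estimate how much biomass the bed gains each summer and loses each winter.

From the first survey onward, we will record length and the circumference around all shoots 2–3 cm above the holdfast for every individual longer than 10 cm. Tape height and tension will be fixed, and fouling noted. Plants of 2–10 cm will have only length recorded, and smaller ones will be counted.

Maximum circumference will be added only while shoots separate undamaged. Field observations suggest that mussels swell that reading and that disentangling heavily settled shoots risks breaking them. Summer settlement followed by winter mussel loss could thus imitate the very cycle we want to measure. Basal girth is a gentler option, although the error it avoids has not been quantified, and we accept roughly twice the log-scale calibration scatter.

Plants outside the plots will be measured, harvested, cleaned, dried and weighed. Log mass will be regressed on log(length × basal circumference), or on log length for the 2–10 cm class. After bias-corrected back-transformation, masses will be summed and divided by plot area. Seasonal gains and losses will be calculated as differences between consecutive surveys.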